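Capture-SELEX is meant to find RNAs that switch shape on binding a small molecule. Candidates are held on a complementary strand until binding releases them. An excellent switch that conceals its attachment site is barely held, however, and can go undiscovered.

Droplet sequencing is meant to tally edits in individual cells, yet it can miss long deletions, possibly because their shortened products survive processing poorly. In either method, being hard to recover looks just like being scarce.

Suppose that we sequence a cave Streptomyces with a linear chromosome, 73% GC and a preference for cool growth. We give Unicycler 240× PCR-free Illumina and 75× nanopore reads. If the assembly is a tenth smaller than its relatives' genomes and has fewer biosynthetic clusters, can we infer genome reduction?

That inference equates what a process retains with what went in, although selective losses also shrink the output. Like the capture strand or droplet library, Unicycler's short-read graph limits what goes forward. At extreme GC, probably through library bias, omissions alone can be this large, so we could mistake an artefact for evolution. Evidence is limited, and other labs see nearly complete hybrids at 30–68% GC. Test the strain:

1. Assemble only the long reads, subsampling to see whether size has plateaued.
2. Polish with short reads.
3. Align both assemblies as nucleotides, discounting contaminants and duplicated ends.
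4. Map raw long reads to relatives' clusters, and record absence only where reads and long-read assembly agree.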